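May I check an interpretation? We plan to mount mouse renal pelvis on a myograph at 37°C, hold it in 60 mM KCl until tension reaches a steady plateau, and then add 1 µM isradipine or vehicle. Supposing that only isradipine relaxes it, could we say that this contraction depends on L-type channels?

A lone inhibitor can mislead when it also reaches another process feeding the measurement. Prolonged exposure to an autophagy blocker, for example, can alter reporter counts in cells with no autophagy, possibly through side effects.

Spontaneous pelvic waves pose that risk. Isradipine abolishes them, perhaps partly through T-type channels, while nicardipine spares them, perhaps because Cav1.3 resists it. They call for several dihydropyridines across concentrations, plus a T-type blocker.

However, the second channel must be carrying current to matter. Your steady depolarisation largely inactivates T-type channels, and also strengthens dihydropyridine block of L-type channels. So yes, the usual reading holds. Run the single dose, compare the remaining tension with vehicle, and report the potassium-evoked plateau as L-type dependent.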